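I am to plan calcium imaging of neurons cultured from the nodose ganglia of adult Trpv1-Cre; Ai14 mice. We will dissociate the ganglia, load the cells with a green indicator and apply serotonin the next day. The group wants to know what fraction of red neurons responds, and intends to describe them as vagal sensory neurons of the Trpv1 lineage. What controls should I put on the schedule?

My first thought is that this driver labels more than pain and temperature neurons. In mice it also recombines in some proprioceptors, which express Trpv1 in the embryo and supply back muscles. That would matter if I were treating every red dorsal root ganglion cell as a nociceptor, or claiming that an ablation left proprioceptors untouched. For an ablation I would want a reporter map, followed by back muscle endings, median motor column boutons and thoracic counts against littermates.

But my cells will come from the nodose ganglion. Those proprioceptors have their cell bodies in dorsal root ganglia, so they won't be in the dish. Sectioning erector spinae or spinal cord would tell me nothing about the neurons I am imaging. The proposed description is also accurate, since it claims lineage and makes no promise of current TRPV1 expression.

I will use a vehicle application, finish with high potassium to identify viable neurons, and calculate the responding fraction of viable red cells for each mouse. The imaging goes ahead as usual.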